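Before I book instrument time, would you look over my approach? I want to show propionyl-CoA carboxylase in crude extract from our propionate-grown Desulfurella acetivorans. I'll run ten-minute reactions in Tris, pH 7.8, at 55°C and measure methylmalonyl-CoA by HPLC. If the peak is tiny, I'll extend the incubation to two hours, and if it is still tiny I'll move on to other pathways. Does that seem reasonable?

I would replace the two-hour run with a recovery test. Thioesters hydrolyze, usually faster when hot and alkaline, so waiting longer may not build your peak, and any acid released goes unseen. Extracts like yours can produce labeled free methylmalonate from [¹³C]bicarbonate even when the thioester is hard to measure. There is only a little qualitative evidence, and it doesn't distinguish fast hydrolysis from weak activity.

Prepare mixes with and without extract, both lacking propionyl-CoA, and give each about 0.1 mM methylmalonyl-CoA. After 0, 1, 5 and 10 minutes at 55°C, quench cold and measure methylmalonyl-CoA, succinyl-CoA and free CoA. The same loss in each indicates chemical decay. Where extract adds to the loss, find out what is formed.

Good recovery, with product formation linear in time and protein, justifies keeping HPLC. Good recovery without product means investigating activity and sensitivity. If succinyl-CoA or succinate takes most of the spike, measure those. If you find hydrolysis or need more sensitivity, GC-MS isn't guaranteed to help, but try it before abandoning the pathway, looking for labeled methylmalonate that builds up only with ATP and propionyl-CoA.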